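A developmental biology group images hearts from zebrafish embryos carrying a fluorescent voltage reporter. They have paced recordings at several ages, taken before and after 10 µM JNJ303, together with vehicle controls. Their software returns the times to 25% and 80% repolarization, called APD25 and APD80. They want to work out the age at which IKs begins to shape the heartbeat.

Each duration accumulates through a plateau and a final descent, so APD80 = APD25 + (APD80 − APD25). Either term can raise the total, but IKs drives the descent, so blocking it should enlarge the second.

IKr shares that job. It follows that IKs block should also prolong more during steady, maintained IKr inhibition with E4031.

Test both predictions at each age against vehicle, since embryos may differ from adults. In adults, JNJ303 detectably satisfies neither and scarcely inhibits Kv7.1/KCNE1, making its prolongation probably off-target. Repeat with chromanol 293B, which does block that channel.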